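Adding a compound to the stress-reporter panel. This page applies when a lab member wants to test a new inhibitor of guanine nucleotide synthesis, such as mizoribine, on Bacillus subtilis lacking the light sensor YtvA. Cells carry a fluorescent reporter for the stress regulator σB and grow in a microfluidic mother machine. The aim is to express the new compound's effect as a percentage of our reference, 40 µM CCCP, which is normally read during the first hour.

1. Leave the new compound's reading time open. In this strain and device, another guanine-depleting drug, mycophenolic acid at 60 µg/ml, needs about three hours to reach half its sustained signal, roughly tenfold longer than CCCP. Similar slowness would make your compound look falsely weak.
2. Time delivery with dye, because exposure begins at arrival.
3. Image compound, CCCP and solvent every 10 minutes for at least 10 hours, so that late rises appear.
4. Follow elongation and an always-on reporter. Correct for reduced dilution if growth slows, since that also brightens cells.
5. Score an early peak or a measured plateau, whichever occurs, and compare with CCCP's peak, because that signal fades.

A trainee asks, "What makes mycophenolic acid slow, and would the answer change these steps?"

Probably it acts indirectly by draining guanine nucleotides, whereas CCCP blocks ATP production directly. Slow uptake or protein buildup could also explain it. An early reading misses the rise in every case, so follow the same steps and let the curve choose the time.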